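A measurement that takes in several things will overstate whichever one it is named after, especially when that one is a small part of the whole.

Calipers closed around a small tumor in a mouse's cheek also enclose muscle, and can report a sizeable growth where almost none exists. Repeated or blinded readings retain the error, since the muscle is there every time. Imaging that subtracts the healthy side separates the two.

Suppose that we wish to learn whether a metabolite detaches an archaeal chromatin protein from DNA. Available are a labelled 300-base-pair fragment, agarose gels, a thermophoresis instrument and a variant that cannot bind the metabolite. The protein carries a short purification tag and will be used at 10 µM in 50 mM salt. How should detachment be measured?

Counting all DNA absent from the free band as bound would repeat the caliper error. Soluble complex corresponds to tumor, and any precipitate to muscle. Unlike muscle, though, precipitate may shrink with treatment, so no fixed background can be subtracted.

With transcription factors, a ligand can raise free probe by preventing precipitation while scarcely changing affinity. Whether this archaeal protein behaves likewise must be tested, or improved solubility could be reported as detachment. The variant offers no test, as it would lose both responses.

Begin by comparing supernatant DNA before and after centrifugation, with and without metabolite. On gels, quantify soluble complex, smear and well signal separately against the DNA-only lane. Then titrate in cleared solution with no metabolite, saturating metabolite and a nonbinding analogue, adjusting the salt if much material pellets. Report detachment only when the rise in Kd clearly exceeds replicate uncertainty and any rise caused by the analogue.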